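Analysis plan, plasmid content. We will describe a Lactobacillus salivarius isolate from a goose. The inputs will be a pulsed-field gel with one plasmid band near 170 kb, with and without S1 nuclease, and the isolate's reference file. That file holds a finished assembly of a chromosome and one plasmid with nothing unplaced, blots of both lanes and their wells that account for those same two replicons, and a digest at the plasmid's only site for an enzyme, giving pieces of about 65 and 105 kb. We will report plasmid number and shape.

The natural first step is to count the band as one plasmid, and here that is correct. It becomes unsafe when the gel is the only evidence, since a similarly sized circle can stay in the well until S1 opens it onto the same band, and appearing in both lanes does not prove linearity. For this isolate, the assembly and blots already agree on the replicons. The single cut also gives two shorter pieces, where a circle would give one of full length. We will report one linear plasmid of approximately 170 kb.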